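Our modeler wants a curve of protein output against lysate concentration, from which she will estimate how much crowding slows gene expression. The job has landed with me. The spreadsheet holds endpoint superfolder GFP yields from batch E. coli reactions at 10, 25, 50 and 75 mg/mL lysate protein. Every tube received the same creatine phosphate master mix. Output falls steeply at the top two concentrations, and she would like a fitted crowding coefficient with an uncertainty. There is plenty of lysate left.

Before fitting anything, I need to know what that fall represents. A shared master mix looks like a fair control, but more concentrated lysate needs more NTPs. The upper points may be far below their optimum, and a fit would charge that entire loss to crowding. Doubling or tripling NTPs can restore much of it. I cannot simply raise them everywhere, because that could inhibit the dilute points and distort the other end of the curve.

Each concentration therefore needs its own titration. I will first verify the final protein concentrations, leaving RNA out of the figures. Then I will prepare an NTP-free master mix and add nucleotides separately, taking 1× as ATP and GTP at 1 mM each plus CTP and UTP at 0.67 mM each.

Using 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and initially about 14 mM added magnesium, I will cross all four lysate levels with 1×, 2× and 3× NTP. The middle levels deserve a 1.5× tube too, as they may need less than double. Any series still rising gets extended toward 6×. Around each winner I will adjust magnesium, allowing for lysate carryover and roughly 3.3 mM more magnesium-binding nucleotide per 1×.

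Lysate autofluorescence grows along my x-axis, so yields must come from fluorescent bands of unboiled samples on SDS-PAGE, with purified standards on each gel. Repeats on different days will show whether the optimum really moves upward and will supply the uncertainty. That check matters because the evidence for this behavior covers few preparations and reporters.

She will get both the fixed-recipe curve and the individually optimized curve, and the fit will use the second. I expect it to be much flatter. Even the remaining decline is not proof of crowding, and why nucleotides help is still unresolved. I will label the coefficient as apparent and specific to this energy source, since another would need a fresh grid.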